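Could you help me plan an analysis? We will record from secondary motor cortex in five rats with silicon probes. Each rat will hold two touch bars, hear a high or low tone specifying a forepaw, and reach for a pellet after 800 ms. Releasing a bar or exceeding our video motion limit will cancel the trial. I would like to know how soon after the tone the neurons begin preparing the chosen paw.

Before measuring any latency, find out whether the paws themselves give away the instruction. Your rejection rules only cap the size of a movement. A macaque can pass a strict stillness test while moving enough to reveal its cued hand, and such movements might account for a brief burst of early hand tuning. The evidence is one monkey, and whether rats do this is an open question.

Record continuous traces of both paws and reference them to the period before the tone. Using accepted trials, fit a linear classifier for each rat that predicts the cued paw from motion throughout tone and delay. Score it on held-out trials, then rerun it many times with shuffled labels.

Where real labels reliably win, select left and right trials with matching motion and recompute tuning. Do the same with random subsets of equal size, and see whether rats with uninformative motion share the early response.

Measure latency as usual in rats that decode at chance. In the others, treat tuning lost only through matching as movement-linked, and time what remains as a possible cue or selection signal.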